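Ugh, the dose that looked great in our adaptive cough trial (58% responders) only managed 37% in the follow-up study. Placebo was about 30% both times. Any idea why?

The likeliest explanation is the winner's curse. You picked the dose because it looked best, and the best of several noisy results tends to be partly lucky. Adaptive allocation or early stopping can add to that. Placebo wasn't selected for performing well, so its holding at 30% fits.

Plain sampling error could also cover much of the gap. With 40 patients on a dose, the 95% interval is about 15 points either way. The follow-up's 7-point advantage is the more trustworthy estimate, though it may be compatible with both no effect and a useful one.

The other candidate is a real difference between studies. Compare cough cause, baseline frequency, responder definition, assessment timing, formulation, adherence and handling of dropouts. A steady placebo rate doesn't exclude enrolling fewer patients whose cough responds to the drug.

The quickest check is the original dose-response pattern, since a lone spike suggests luck. Then simulate the original design with true rates around 37% to 40% and placebo at 30%, and see how often the winner reaches 58%. If that's rare, look harder at the study differences.

Plan any further trial on the follow-up or a shrunken estimate. Detecting 37% versus 30% takes about 700 per arm for 80% power at two-sided 5%, so first decide whether that benefit is worth pursuing. Analysing 24-hour cough counts continuously would usually need fewer.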